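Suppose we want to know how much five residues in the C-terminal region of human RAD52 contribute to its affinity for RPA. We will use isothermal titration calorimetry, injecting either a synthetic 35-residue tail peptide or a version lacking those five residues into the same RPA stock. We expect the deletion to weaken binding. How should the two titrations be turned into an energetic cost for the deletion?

Begin with what contributes to the signal. Recombinant RAD52 can contain open and closed rings. Assuming that they contribute independently, a preparation with open fraction f gives

S = f × S(open) + (1 − f) × S(closed).

A deletion can then change S merely by changing f. This matters in one lab's preparations, where tail deletions enrich closed rings that bind DNA more weakly. Laboratories get different results, so ring-forming constructs should be checked by cation exchange and electron microscopy and compared in matching forms.

Here, however, the syringe holds a synthetic tail peptide. Without the N-terminal ring-forming domain there are no rings, and f does not enter the problem. After subtracting dilution heats, each injection's heat reflects the additional peptide–RPA complex formed.

Assuming one site, Kd = [peptide][RPA]/[complex], using free concentrations. The standard binding free energy is RT ln Kd, with Kd expressed in molar units. Subtraction gives

ΔΔG = RT ln[Kd(deletion)/Kd(intact)].

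Fit both titrations as usual, at the same temperature and in the same buffer, and report ΔΔG as the deletion's cost to peptide binding.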